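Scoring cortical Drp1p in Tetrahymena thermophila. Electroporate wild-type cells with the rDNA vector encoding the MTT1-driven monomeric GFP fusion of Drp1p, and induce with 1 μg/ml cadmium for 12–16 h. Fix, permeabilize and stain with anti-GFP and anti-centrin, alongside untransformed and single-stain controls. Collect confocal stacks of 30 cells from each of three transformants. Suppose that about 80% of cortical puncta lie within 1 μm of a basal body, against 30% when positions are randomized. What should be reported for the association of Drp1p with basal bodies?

Report that cortical Drp1p, detected as a GFP fusion, is preferentially associated with basal bodies: about 80% of puncta lie within 1 μm, against 30% by chance, a roughly 2.7-fold enrichment. Give the value for each transformant, treating these as the three replicates.

Could the tag or MTT1-driven expression create this pattern? Excess or misfolded fusion would mainly add diffuse signal or scattered aggregates, pulling the score toward the randomized value, and monomeric GFP is unlikely to supply its own affinity for these sites. The controls cover background staining and bleed-through. Describe the puncta as near basal bodies, since a 1 μm radius also includes the adjacent endocytic pits.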